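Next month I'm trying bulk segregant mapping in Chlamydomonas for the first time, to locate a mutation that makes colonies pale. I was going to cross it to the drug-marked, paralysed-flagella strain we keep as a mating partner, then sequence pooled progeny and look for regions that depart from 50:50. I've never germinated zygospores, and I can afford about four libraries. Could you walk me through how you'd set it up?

I'd compare pale and green progeny pools, since drug selection, paralysis and uneven germination can all skew 50:50. Your partner may also be too closely related to supply markers, so use the polymorphic CC-2290 (mating type minus) if your mutant is plus. Otherwise, keep your partner, skip the drug and look directly for a variant fixed in the pale pool.

- Suspend each parent in nitrogen-free medium overnight in light, then mix for one to two hours.
- Plate on 4% agar, leave in light overnight, then wrap in foil for five to seven days.
- Scrape off vegetative cells with a razor blade (zygospores stick), and invert over chloroform for about 30 seconds to kill stragglers.
- Germinate on TAP in light for a day, then grow in dim light, since pale mutants often bleach.
- Streak out the zygote colonies and keep one pale and one green clone from each. Roughly equal frequencies suggest one nuclear gene.
- Grow 50 to 100 of each separately, then pool equal cell numbers.

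Sequence both pools at about 50-fold coverage and both parents at 30-fold. Look for mutant-parent alleles approaching 100% in pale and zero in green, checking for insertions too.

Practise germination on a wild-type cross now, with unmated parents as controls for chloroform killing.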